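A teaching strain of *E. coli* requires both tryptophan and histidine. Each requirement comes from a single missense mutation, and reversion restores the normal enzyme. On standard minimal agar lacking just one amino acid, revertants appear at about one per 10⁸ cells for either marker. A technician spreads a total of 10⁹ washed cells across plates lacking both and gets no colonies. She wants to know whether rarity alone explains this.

A colony requires both that a mutant be present and that it grow. For N cells plated, mutant frequency f and probability g of forming a colony, the expected count is

m = N × f × g.

An empty plate can thus reflect a small f or a small g. When a deleted pathway must be replaced by an inefficient side reaction, g may be near zero at standard substrate levels, and one should raise the substrate severalfold before invoking rarity. Here reversion restores the normal enzymes, which standard medium suits, so g is close to 1.

Next consider f. Neither single revertant can multiply while the other amino acid is missing, so both changes must be present in one cell. Treating them as independent gives

f ≈ 10⁻⁸ × 10⁻⁸ = 10⁻¹⁶.

It follows that m ≈ 10⁹ × 10⁻¹⁶ = 10⁻⁷. The Poisson probability of no colonies, exp(−m), is effectively 1.

Multiplying the frequencies is appropriate in this case. The technician can attribute her blank plates to rarity and keep the medium unchanged.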